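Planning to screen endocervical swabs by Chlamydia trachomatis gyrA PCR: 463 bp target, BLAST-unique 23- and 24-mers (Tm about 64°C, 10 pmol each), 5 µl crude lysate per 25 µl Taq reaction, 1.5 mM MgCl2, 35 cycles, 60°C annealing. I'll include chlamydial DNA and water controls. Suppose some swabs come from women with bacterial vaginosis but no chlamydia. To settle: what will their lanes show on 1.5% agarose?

I'm starting from what ordinary PCR conditions were built around, which is fairly clean DNA with little competing template and nothing interfering with the polymerase. A crude lysate from a woman with bacterial vaginosis departs from that, since it carries human DNA, mucus and a heavy load of Gardnerella, Prevotella and other anaerobes.

Those bacteria all have gyrA, so I wonder whether they could give a convincing false band. BLAST uniqueness doesn't exclude partial matches, and abundant template gives mispriming more opportunities. But both primers would have to bind with extendable 3′ ends, facing each other, roughly 463 bp apart. Chlamydia is only distantly related to these organisms, and even conserved proteins differ considerably at the DNA level. With 23- and 24-mers at 0.4 µM, annealing about 4°C below Tm in 1.5 mM magnesium, the conditions are reasonably stringent. I could imagine an occasional faint stray product, but a consistent band of the right size is unlikely.

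The method also relies on uninhibited Taq, and here lysate makes up a fifth of the reaction. Mucus or blood could suppress amplification in some samples, which the chlamydial DNA control in its own tube wouldn't reveal. That can't change the prediction for women without chlamydia, because inhibition would also leave their lanes blank. It matters when calling unknown swabs negative, for which I'd use a spiked aliquot or a human gene control.

So I expect the vaginosis-only lanes to show no 463 bp band. There may be some primer-dimer below about 100 bp, or a faint smear or glow near the wells from lysate DNA. The chlamydial control should give a clear 463 bp band, and the water control should give none.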